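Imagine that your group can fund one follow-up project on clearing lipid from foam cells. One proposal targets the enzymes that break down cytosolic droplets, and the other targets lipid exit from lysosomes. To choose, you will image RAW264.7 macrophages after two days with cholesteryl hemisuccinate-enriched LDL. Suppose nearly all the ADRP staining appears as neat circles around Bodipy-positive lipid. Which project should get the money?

Most people would count the circles, call them droplets and fund the cytosolic project. But these cells make convincing ADRP rings while filling with large endolysosomal deposits. Storage is likely mainly endolysosomal, so that count could send you after the smaller pool.

Because different labs obtain different results, look at your own cells before spending anything. Stain ADRP, LAMP-2 and Bodipy in one sample, with a permeabilization you have shown preserves all three. Draw profiles through single confocal slices, where LAMP-2 peaks on either side of the lipid indicate an endolysosome. When both proteins share a ring, ADRP alone is unreliable. When they ring different objects, you have two pools to measure.

The scoring rule to try first takes acetylated LDL cells as the droplet control. Set LAMP-2 detection so their droplets are negative, and admit only ADRP-positive, LAMP-2-negative objects as droplets. Calculate each class's share of Bodipy volume per cell, recording double-positive and unresolved objects separately.

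Expect the lysosomal project to be the better bet, and commit the money once those shares show where the lipid is.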